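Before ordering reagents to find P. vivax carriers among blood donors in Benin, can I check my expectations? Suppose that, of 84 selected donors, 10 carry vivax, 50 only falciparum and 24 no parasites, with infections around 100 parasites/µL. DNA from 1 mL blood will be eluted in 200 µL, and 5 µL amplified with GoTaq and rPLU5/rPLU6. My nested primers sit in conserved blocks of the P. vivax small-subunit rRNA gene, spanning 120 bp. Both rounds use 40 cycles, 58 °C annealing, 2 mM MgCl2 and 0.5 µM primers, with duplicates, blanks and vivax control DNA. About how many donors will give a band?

Your extraction puts the equivalent of 25 µL of blood into each reaction, or roughly 2,500 parasites before losses, so sensitivity is ample. It also brings human DNA and traces of haem and anticoagulant, but a clean eluate should amplify well, and human DNA is unlikely to give a crisp 120 bp nested product.

The outer primers, rPLU5/rPLU6, amplify the whole genus, so 40 cycles will enrich falciparum as effectively as vivax. Species discrimination therefore rests entirely on your inner pair, and the conserved blocks of this gene are largely shared between Plasmodium species. Annealing at 58 °C with 2 mM magnesium and 0.5 µM primers will tolerate a few internal mismatches. GoTaq extends mismatched 3′ ends poorly, but even a thousandfold handicap costs only about ten of your second 40 cycles.

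Opening tubes adds a carryover risk, which your blanks monitor. However, blanks, duplicates and vivax control DNA would all look perfect despite falciparum cross-amplification, and the gel would show similarly sized products.

I'd expect about 60 donors to give a band: the 10 with vivax plus the 50 with falciparum. You would get about 10 only if “conserved” means conserved among vivax isolates but divergent in other species. Before ordering, align the primers against falciparum, malariae and ovale, and place them in species-specific variable regions, or use the established rVIV1/rVIV2 pair. Run falciparum-only and uninfected human DNA through both rounds, and sequence your positives.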